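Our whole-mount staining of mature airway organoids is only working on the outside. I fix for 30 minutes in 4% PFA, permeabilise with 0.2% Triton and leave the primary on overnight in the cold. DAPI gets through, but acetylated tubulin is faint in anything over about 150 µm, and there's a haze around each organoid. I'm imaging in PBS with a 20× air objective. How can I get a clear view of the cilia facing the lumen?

You probably have two problems: poor antibody penetration, made worse by leftover matrix, and light scattering in uncleared organoids. DAPI is tiny, so its getting through says little about antibodies. I'd remove the gel, stain for longer and clear before imaging.

The haze is most likely residual matrix holding antibody. Before fixing, release the organoids in cold Cell Recovery Solution for 30 to 60 minutes, then wash gently and let them settle. Use cut tips and tubes coated with BSA so they don't stick. Your fixation is fine.

Permeabilise in 0.5% Triton for one to two hours at room temperature, increasing to 1% if needed, and block in 5% serum with 0.3% Triton. Rock in primary for two to three days at 4°C, then in secondary for one to two days, with at least three hour-long washes after each. A far-red secondary helps at depth. Mature airway epithelium is a tight barrier, so nicking large organoids with a fine needle gives antibody direct access to the cilia.

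Clear in 60% glycerol with 2.5 M fructose for at least 30 minutes, and mount in it with a spacer, close to the coverslip. Use a confocal with a glycerol or silicone objective if available, or a 40× water lens, checking that the working distance reaches the lumen. Your air objective loses signal and resolution with depth because of refractive index mismatch.

To find which problem dominates, clear some already stained organoids and cut a few others open. If clearing restores the signal, it was mainly optics. If the exposed cilia are faint but brighten on restaining, it was penetration. A secondary-only control will show whether the haze is nonspecific binding. Also look for beating in live cultures before fixing, since large organoids aren't necessarily well ciliated.

If the biggest ones still resist, stain 10 to 20 µm cryosections, which are often the easiest route to crisp luminal cilia anyway.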